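In budding yeast made calcofluor-resistant by a block in chitin synthase export, a suppressor that partly restores chitin can look fully resistant on YPD with 50 µg/mL calcofluor, so a screen on that medium alone can miss it. Raising the dose may mislead too: limited evidence suggests that YPD with 100 µg/mL can inhibit a trafficking mutant with no extra chitin, possibly through unrelated defects.

Test for weak restoration on synthetic complete (SC) medium with 50 µg/mL calcofluor, alongside YPD and dye-free plates. SC can reveal a suppressor that YPD misses, though expect only partial inhibition. A workable way to keep the dye from precipitating is to bring SC near neutrality with 0.7 M KH2PO4, pH 7.0, added to 10% of the final volume.

Why SC helps isn't established. Cells may make more chitin on it, or the buffered plates may simply impose a stronger challenge through pH or dye availability. In general, a growth threshold can miss a modest change, and harsher conditions can inhibit cells for other reasons, so calcofluor sensitivity is not a chitin measurement.

The pattern is known in Saccharomyces cerevisiae YPH499 carrying chs6Δ, where loss of AP-3 (apl6Δ) gives the hidden suppressor and loss of AP-2 (apl1Δ) the high-dose false positive. Another background or medium recipe might change which conditions work. In a similar system, default to both media at two or three doses, with the resistant parent and a known weak suppressor, since extra plates cost little.

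Before committing a large screen to one medium, compare these controls and wild type on YPD, buffered YPD and buffered SC at 0, 50 and 100 µg/mL. Try the lowest dose that separates the weak suppressor from its parent, keeping YPD if it works. If only SC works, retest earlier negatives on it.

Resolve doubtful results by measuring chitin, which exposes both missed suppressors and false positives. Cells grown to saturation in YPD are suitable. Extract 35–50 mg of cells in 500 µL of 6% KOH at 95°C for 90 minutes. Wash the pellet, resuspend it in 100 µL of pH 6.0 McIlvaine's buffer and digest with 8 µL of 7 mg/mL chitinase at 37°C for 18 hours. Measure released N-acetylglucosamine by the dimethylaminobenzaldehyde reaction at 570 nm, normalize to wild type and compare with the parent. This costs an overnight digest and does not show where the synthase is.

YPD with 50 µg/mL is adequate for large differences, such as wild type versus chs6Δ, and 100 µg/mL on buffered synthetic medium works for strong differences between CHS3 alleles within the same host. For modest effects, add SC, and measure chitin whenever conditions disagree or an important conclusion depends on the result.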